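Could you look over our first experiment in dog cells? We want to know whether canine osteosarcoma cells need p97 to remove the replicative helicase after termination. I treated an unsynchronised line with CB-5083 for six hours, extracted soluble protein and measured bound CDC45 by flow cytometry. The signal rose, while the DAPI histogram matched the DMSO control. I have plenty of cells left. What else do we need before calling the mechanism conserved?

A DNA histogram takes its shape from the relative time cells spend in each phase. Slow every phase together and the shape survives. Inhibiting p97 appears to do this in human lines, so test your canine cells, because stalled forks also hold CDC45.

Give parallel dishes 10 µM EdU for 25 minutes before any drug. Fix one, wash the others, and add CB-5083 or DMSO. Collect at three hours, six hours, and when a pilot shows controls finishing replication. Stain for EdU, DNA and phospho-histone H3.

For labelled cells that have not divided, calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Controls should climb from about 0.5 towards 1, and the deciding comparison is how far treated cells climb. Also compare mitotic fractions, and assess synthesis by pulsing separate dishes with EdU at the end.

With normal progress and synthesis, extra CDC45 in G2 supports a conserved unloading role. If treated cells lag, the signal may mix stalled and terminated replisomes. In that case, check whether LRR1 depletion causes retention while sparing synthesis.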